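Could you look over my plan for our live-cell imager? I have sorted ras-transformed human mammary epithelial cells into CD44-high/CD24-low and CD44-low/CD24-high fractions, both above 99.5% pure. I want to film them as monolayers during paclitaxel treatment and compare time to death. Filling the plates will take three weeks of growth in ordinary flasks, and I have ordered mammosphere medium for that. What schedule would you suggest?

Change the expansion medium first. Attached in serum-free mammosphere medium, your stem-like cells can produce epithelial CD44-low/CD24-high cells within two weeks, while the sorted non-stem fraction dies. You would be filming a mixture with nothing to compare it against.

Plate both fractions in DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Both can hold their phenotypes in this for about a month, which covers your schedule.

Split each according to its own growth. Stain for CD44 and CD24 weekly and on filming day, gating against parental cells. If epithelial islands appear in the stem-like flask, check the medium before re-sorting. Also confirm that a spare aliquot of stem-like cells forms spheres over two rounds in ultralow-attachment wells.

The evidence is limited and other labs report mixed results, so treat day 14 as a checkpoint. Grow a little of each fraction in both media, and compare viability, markers and shape before booking the imager.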